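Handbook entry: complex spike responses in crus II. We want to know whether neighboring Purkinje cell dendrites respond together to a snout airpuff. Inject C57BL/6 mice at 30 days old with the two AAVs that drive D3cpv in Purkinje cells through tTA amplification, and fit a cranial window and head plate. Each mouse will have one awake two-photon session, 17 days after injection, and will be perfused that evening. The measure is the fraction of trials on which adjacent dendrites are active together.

Most people would simply let expression build and record on the booked day, and here that is right.

1. Check the cell type against the date. Waiting this long fails for crus II interneurons near an AAV2/1-hSyn-D3cpv injection, which are usable only until about day 6 and then bleb and die. Purkinje cells labeled through tTA amplification last to about day 20, so day 17 falls within their span.
2. Perform the standard surgery. Nothing is recorded after day 17, so you have no need to buy extra time.
3. Habituate each mouse to head fixation once it has recovered, because a calm animal gives steadier images.
4. Choose fields with intact dendrites, as you normally would. Go by their shape, since brightness is a poor guide to health.
5. Deliver repeated airpuffs and detect events in each dendrite separately. Compare joint activity with shuffled trials, because two dendrites that both respond often will sometimes coincide by chance.
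6. Keep the day 17 booking, record the session and perfuse as planned.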